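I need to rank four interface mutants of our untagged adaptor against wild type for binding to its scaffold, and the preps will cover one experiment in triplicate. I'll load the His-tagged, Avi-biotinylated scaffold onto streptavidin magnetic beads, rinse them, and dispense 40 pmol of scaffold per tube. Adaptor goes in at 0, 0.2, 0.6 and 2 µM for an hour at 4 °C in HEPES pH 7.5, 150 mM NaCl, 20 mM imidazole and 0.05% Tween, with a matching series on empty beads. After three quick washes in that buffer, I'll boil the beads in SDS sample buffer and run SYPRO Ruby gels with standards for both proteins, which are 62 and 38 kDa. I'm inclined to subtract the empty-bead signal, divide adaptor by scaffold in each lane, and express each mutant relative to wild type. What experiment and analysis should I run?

A weaker adaptor band should mean weaker binding, but I would also get one by losing beads during the washes. Dividing by scaffold in the same lane separates those cases, since lost beads take both proteins with them. Boiling may not release all the biotinylated scaffold, but identically heated tubes should share that shortfall, so it largely cancels relative to wild type. Erratic recovery would show against the standards.

A sticky or aggregating mutant could pass for a good binder, although it should also come down on its matching empty beads. Material shed from the beads or carried in the scaffold prep could pass for adaptor, and the zero-adaptor lanes will reveal that. The two proteins resolve easily, and 40 pmol is roughly 1.5 to 2.5 µg, so even low occupancy should be measurable with SYPRO Ruby. The imidazole is harmless to streptavidin capture.

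A weakened mutant could look like wild type if both saturate the scaffold. The tenfold concentration range gives me a fair chance of separating them, and if both curves are already flat at 0.2 µM, I'll know to call the pair unresolved. Washing will penalize complexes that dissociate quickly, so I am measuring retained binding and shouldn't fit a Kd. I'm fairly confident that this will serve for a ranking, because interface mutations usually act by speeding dissociation. Partial unfolding could also lower binding, but that would change the explanation for a mutant's position more than the position itself.

I'll run the experiment as planned, in triplicate. I'll convert bands to picomoles with the standards, subtract the matching empty-bead signal, divide by scaffold, and express each mutant relative to wild type at the same concentration. The ranking will come from concentrations where binding is above background and below saturation, with ties wherever the replicates cannot separate two mutants.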